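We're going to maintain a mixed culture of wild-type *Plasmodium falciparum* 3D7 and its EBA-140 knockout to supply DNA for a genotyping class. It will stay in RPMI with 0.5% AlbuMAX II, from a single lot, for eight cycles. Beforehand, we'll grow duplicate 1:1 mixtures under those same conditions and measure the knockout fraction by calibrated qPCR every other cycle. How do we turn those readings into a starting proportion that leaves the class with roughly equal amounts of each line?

Start with how the two populations grow. Suppose that each knockout parasite leaves a descendants per 48-hour cycle, and each wild-type parasite leaves b. After n cycles, their numbers are

K(n) = K(0)aⁿ and W(n) = W(0)bⁿ.

Diluting the culture multiplies both numbers by the same factor, which cancels when we divide:

K(n)/W(n) = [K(0)/W(0)](a/b)ⁿ.

The qPCR gives the knockout fraction, p = K/(K + W). Since 1 − p = W/(K + W), the ratio K/W equals p/(1−p). Substitute this, take logarithms and define the cost per cycle as s = ln(b/a):

ln[p/(1−p)] = ln[p₀/(1−p₀)] − sn.

This is a straight line in n, with slope −s.

The factors a and b describe growth in a particular medium, so s belongs to that medium too. This matters when a cost is used to judge how much a parasite needs a gene. A 3D7 line without EBA-140 barely slips behind in AlbuMAX, yet its ratio to wild type nearly halves each cycle in human serum, so such a judgment requires competitions in both. Your class culture, however, will grow in the same AlbuMAX medium as the pilot, and its composition is all that you want to predict. The pilot measures exactly the cost you need.

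Convert each reading, including one taken at mixing, to ln[p/(1−p)]. Regress these values on cycle number for each well, average the two slopes and reverse the sign to obtain s.

Equal amounts at harvest mean that p = 0.5 at n = 8, which makes the left side of the equation zero. Therefore

ln[p₀/(1−p₀)] = 8s, and so p₀ = 1/[1 + exp(−8s)].

With a small cost, this comes out a little above one half. Run the pilot in AlbuMAX as planned, and seed the class culture with synchronized rings at knockout fraction p₀.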